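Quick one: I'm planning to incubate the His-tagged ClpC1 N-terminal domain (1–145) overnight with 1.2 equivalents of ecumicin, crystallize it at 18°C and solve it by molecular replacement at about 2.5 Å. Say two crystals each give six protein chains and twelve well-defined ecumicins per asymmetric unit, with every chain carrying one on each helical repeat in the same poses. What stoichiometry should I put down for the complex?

Could crystallization have trapped ecumicin somewhere it wouldn't otherwise bind? A site created by packing should depend on the neighbouring molecules, so you'd expect it to vary or be empty among six independent chains with different surroundings. You would instead have the same two poses on every chain, one on each of the domain's related helical repeats, which makes a packing accident very unlikely. Adding only 1.2 equivalents is no contradiction, because the crystal can draw the doubly bound form out of the mixture and leave other protein in solution. Put down 1:2, one ClpC1 N-terminal domain to two ecumicins.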